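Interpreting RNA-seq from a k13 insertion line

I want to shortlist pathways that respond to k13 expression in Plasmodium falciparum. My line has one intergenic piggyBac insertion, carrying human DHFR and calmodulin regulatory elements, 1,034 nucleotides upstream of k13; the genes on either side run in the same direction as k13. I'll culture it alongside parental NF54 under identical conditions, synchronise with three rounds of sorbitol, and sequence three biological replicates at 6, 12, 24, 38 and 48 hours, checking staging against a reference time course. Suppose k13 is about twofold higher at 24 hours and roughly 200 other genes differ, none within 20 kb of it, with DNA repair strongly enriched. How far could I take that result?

An insertion about 1 kb upstream of k13 is well placed to alter its transcription, and the twofold rise at 24 hours fits that. The cassette carries its own regulatory elements, so it could in principle also affect neighbouring genes, which might then drive the wider changes. For that explanation to work, a neighbour would have to change expression. Your RNA-seq measures this directly, and nothing else within 20 kb differs across a time course spanning the cycle. That interval covers several genes on each side in this compact genome, including those most exposed to promoter effects or read-through. The insertion also interrupts no coding sequence, so k13 is the evident local target.

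DNA repair transcripts vary strongly with developmental stage, but your matched cultures, repeated synchronisation and staging against a reference address that. With stages aligned, three biological replicates and strong enrichment among roughly 200 genes are a sound basis for choosing candidates. They do not distinguish direct from downstream responses or measure repair activity, and a causal claim would be the job of a follow-up that alters k13 independently.

You can therefore take the result as far as you intended. Report that the insertion raises k13 expression at 24 hours without detectably affecting its neighbours, and that this is accompanied by altered expression of DNA repair genes. Put DNA repair at the top of your shortlist of candidate k13-responsive pathways.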